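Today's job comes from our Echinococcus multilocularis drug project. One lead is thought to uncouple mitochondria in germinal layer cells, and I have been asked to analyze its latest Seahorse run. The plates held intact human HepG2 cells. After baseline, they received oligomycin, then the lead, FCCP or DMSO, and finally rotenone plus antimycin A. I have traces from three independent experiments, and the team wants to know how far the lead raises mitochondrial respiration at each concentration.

Can I subtract the final readings? I would hesitate with intact germinal layer cells, which have been reported to keep consuming oxygen unchanged after rotenone plus antimycin A while still responding to FCCP. Their remainder cannot be assumed to be non-mitochondrial.

These plates held HepG2 cells, however. The inhibitors normally bring mammalian cells down to about a quarter of basal, and the lead's intended use does not change that. I will do the standard analysis.

After my routine look at the final plateau, I will subtract each well's plateau from its earlier readings. The corrected baseline gives basal mitochondrial respiration, and the corrected rate after oligomycin gives leak respiration. The rise above that leak rate is the response to the test injection. I will plot it against concentration alongside DMSO and FCCP, treating each experiment as one replicate.

A rise despite oligomycin would point to uncoupling in human cells, and loss of membrane potential with TMRE would strengthen that reading.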